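A structural biologist would ordinarily assume that no X-ray peak at 4.8 Å means no β-sheets. Yet certain peptide fibrils have sheets, as infrared spectra confirm, without that peak. Oblique packing possibly removes the reflection while leaving the sheets intact.

An embryologist counting bridges between mouse fetal germ cells by TEX14 staining meets a similar difficulty. The protein arrives after bridges form, so many early ones are overlooked, although an earlier marker, RacGAP, reveals them. Both readouts depend on a trait that only some genuine targets possess.

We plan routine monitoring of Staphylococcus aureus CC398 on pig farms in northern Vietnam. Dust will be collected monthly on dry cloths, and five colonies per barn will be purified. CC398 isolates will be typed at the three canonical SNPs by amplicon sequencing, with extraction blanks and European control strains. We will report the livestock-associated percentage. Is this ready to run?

A marker is being carried into a population whose variety the controls may not represent, and any target without it will lower the total unnoticed. The SNPs stand where the peak and TEX14 stood, revealing just the classic livestock lineage. A local animal lineage could be reported as contamination from workers.

Neighbouring China has just such a CC398 clade, animal-adapted and including pig MRSA, which types as human. For Vietnam this is only grounds for suspicion, so check before starting:

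1. Sequence whole genomes from a pilot set, including "human" calls and methicillin-susceptible isolates.
2. Build a recombination-masked core-genome tree with Vietnamese and Chinese animal and human genomes, plus international references.
3. Look for "human" calls that cluster with animal isolates and lack the complete scn, chp and sak set.
4. Check for tet(L) rather than tet(M), remembering that local markers may differ.
5. If such a clade appears, count it as livestock-associated and assign isolates by tree.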